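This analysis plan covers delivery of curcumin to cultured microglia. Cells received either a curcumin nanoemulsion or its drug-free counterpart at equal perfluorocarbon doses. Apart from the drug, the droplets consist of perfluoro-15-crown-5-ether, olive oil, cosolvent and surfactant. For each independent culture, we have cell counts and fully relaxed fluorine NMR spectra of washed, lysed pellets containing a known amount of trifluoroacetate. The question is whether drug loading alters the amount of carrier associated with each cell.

Convert the NMR integrals to fluorine per cell and compare the two groups directly, using the same calculation for both.

Equal amounts of carrier can give unequal signals when a fluorescent reporter shares droplets with a drug. Curcumin can dim DiD in this way despite their distant spectra, and such experiments need a brightness comparison between matched loaded and drug-free emulsions. These droplets, however, contain no reporter dye. The signal counts fluorine nuclei, so no dye screening or brightness correction is needed.

1. Phase and baseline-correct all spectra consistently, then integrate the crown ether and reference peaks.
2. Calculate sample fluorine atoms as (crown ether integral/reference integral) × reference fluorine atoms, counting three per trifluoroacetate ion.
3. Divide by the number of cells in the pellet.
4. Calculate the loaded-to-control ratio for each culture, and report the geometric mean with its 95% confidence interval.

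An interval lying wholly below 1 will be read as less cell-associated carrier with curcumin loading. That quantity includes both internalized droplets and any that remain surface-bound after washing.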